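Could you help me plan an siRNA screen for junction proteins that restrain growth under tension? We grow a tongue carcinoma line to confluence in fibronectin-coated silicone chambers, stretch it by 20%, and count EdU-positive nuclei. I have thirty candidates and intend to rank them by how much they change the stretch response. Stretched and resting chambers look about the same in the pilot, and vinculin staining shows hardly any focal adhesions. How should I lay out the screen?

First secure a response for your knockdowns to abolish. Stretch also pulls on matrix contacts and can activate focal adhesion kinase (FAK), however sparse the vinculin staining. FAK promotes proliferation and may be canceling the junctional inhibition you want to screen.

1. Repeat the pilot with paired static and stretched chambers for vehicle, FAK inhibitor, inhibitor plus control siRNA, and inhibitor plus α-catenin siRNA.
2. Start with 10 µM PF-573228, present from two hours before stretch until fixation, in static partners too. Titrate to the lowest dose that prevents the rise in basal phospho-FAK Tyr925 while preserving attachment and proliferation.
3. Stretch for eight hours, including 10 µM EdU for the final two.
4. Calculate R as the stretched EdU fraction divided by the static fraction, and compare log R across at least four experiments.

If R falls below one with inhibitor and returns toward one with α-catenin siRNA, run the whole screen under inhibition and rank candidates by that return. Evidence for this masking is narrow and labs disagree, so confirm it with a second way of blocking FAK before ordering the library.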